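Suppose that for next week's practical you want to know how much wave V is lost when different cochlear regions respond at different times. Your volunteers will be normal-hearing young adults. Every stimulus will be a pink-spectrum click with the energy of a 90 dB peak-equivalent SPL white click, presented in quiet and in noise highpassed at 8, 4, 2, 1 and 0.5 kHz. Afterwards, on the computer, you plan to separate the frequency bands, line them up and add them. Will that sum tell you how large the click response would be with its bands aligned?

It will, and it is worth seeing why, because a very similar calculation can go wrong.

The trouble comes when you play a pink chirp to such listeners at about this level. The basal contribution then comes out as much as a third smaller than with a matched click. Our best guess is that powerful low frequencies also stimulate the base, at a different moment from the highs, though they might instead adapt or suppress it. Someone who predicts that chirp response by sliding click bands around will miss the loss, and someone who wants chirp benefit should choose white.

Now look at what enters the ear in your practical. It is always a click. No sweep sends the low frequencies ahead of the high ones, so none of those explanations has anything to act on. Your shifting takes place after the cochlea has finished responding, and moving a stored waveform cannot make it smaller.

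So follow the ordinary procedure. First, average the responses in each condition, keeping the click level fixed and using noise strong enough to mask the response when unfiltered. Second, subtract the 8 kHz masked response from the quiet response to get the highest band. Third, subtract neighbouring masked responses: 8 minus 4, 4 minus 2, 2 minus 1, and 1 minus 0.5 kHz. The response with the 0.5 kHz cutoff supplies the lowest band by itself. Fourth, find wave V in each band, expecting it to come later as you move toward the apex. Fifth, shift the bands until those peaks coincide, and add them. Finally, measure wave V in that sum and in the unshifted sum, using the same rule for both.

The difference is the amplitude that timing differences between the bands cost this click response, which is just what you asked. Keep your pink clicks, and align and add as planned.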